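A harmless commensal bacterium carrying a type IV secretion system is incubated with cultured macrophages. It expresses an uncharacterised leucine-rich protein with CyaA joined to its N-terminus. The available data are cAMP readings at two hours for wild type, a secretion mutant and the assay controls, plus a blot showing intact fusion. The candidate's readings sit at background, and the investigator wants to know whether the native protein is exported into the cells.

Roughly, cAMP equals background plus a term proportional to fusion abundance multiplied by delivery efficiency. The blot establishes abundance only. Efficiency belongs to the whole fusion, so it can approach zero either because the protein is no substrate or because CyaA's position obstructs delivery. One negative cannot separate these explanations.

Neither the typical C-terminal signal nor a relative's behaviour reliably predicts obstruction, so position must be varied. Build the C-terminal fusion too, holding promoter and backbone constant, and confirm expression. A reproducible excess over background from either fusion, lost in the mutant, supports delivery. Two controlled negatives mean only that none was detected at two hours.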